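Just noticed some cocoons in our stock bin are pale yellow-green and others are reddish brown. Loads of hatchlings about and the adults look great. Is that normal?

Yes, that's normal, and the colours just reflect age. Freshly laid cocoons are pale yellow-green, and they darken through amber to reddish brown as the case hardens and the embryos develop. A mix of colours, with plenty of hatchlings and healthy adults, means the culture is breeding steadily.

There's no need to change anything. With that many young coming through, just split the bin or refresh some bedding when it gets crowded, since crowding gives you smaller adults.

If you'll need worms of similar age for a test, this is a good time to start a batch. Put adults in fresh bedding, remove them after three to four weeks, and rear what hatches. For Eisenia at about 20 °C, expect cocoons to hatch in roughly three to four weeks and the young to mature two to three months later.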